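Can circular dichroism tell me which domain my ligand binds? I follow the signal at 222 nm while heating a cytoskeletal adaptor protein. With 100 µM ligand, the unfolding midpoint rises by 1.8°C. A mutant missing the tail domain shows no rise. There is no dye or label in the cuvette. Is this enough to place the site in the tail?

Not yet. Weak surface binding can really stabilize a protein, so a detergent can give the same tail-dependent rise on any instrument. Record melts of both constructs with 100 µM CHAPS, matching buffer, solvent and heating rate, and compare midpoint changes from vehicle. If ligand and detergent look alike, your curves cannot demonstrate a site. Reports are mixed, with detergents also depressing midpoints, so find out how much yours changes and in which direction. Either way, obtain a saturating binding curve with reasonable stoichiometry, for example by calorimetry, before claiming the tail.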